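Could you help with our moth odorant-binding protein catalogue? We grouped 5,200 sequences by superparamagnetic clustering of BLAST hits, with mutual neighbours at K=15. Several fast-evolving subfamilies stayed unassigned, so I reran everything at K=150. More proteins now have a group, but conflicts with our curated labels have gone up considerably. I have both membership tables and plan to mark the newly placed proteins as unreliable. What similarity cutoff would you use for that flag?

Hold off on the flag, because it may mark the wrong proteins. Raising K also adds links to established groups, probably blurring their boundaries. Their members can account for most new conflicts even when the additions are largely right.

Divide your proteins into those placed in both runs, only at K=150, and only at K=15. The net rise equals the change in conflicts in the first set, plus conflicts in the second, minus former conflicts in the third. This breakdown has had little testing, so let your own counts decide.

If the first set has worsened, rebuild the catalogue:

1. Keep hits with E ≤ 0.1 and use distances of −1/log10(E).
2. At K=2, scan temperature upward until everything melts.
3. Collect groups that melt without dividing into two or more subgroups of at least three proteins. Lock their assignments.
4. Replace each group with the member having the smallest summed distance to the rest.
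5. Cluster these representatives and all unassigned proteins at K=6. Repeat at 20, 64 and all neighbours, scoring representatives by their earliest assignment.

Check your labels every round, since locking also preserves mistakes, and stop when additions become too inaccurate.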